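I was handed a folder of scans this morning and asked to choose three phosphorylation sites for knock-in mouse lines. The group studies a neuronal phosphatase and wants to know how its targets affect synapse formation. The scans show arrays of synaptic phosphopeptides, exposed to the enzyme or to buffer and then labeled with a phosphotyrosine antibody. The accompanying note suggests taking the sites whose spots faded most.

I would be committing months of breeding on the strength of missing antibody signal. An enzyme parked on an intact phosphopeptide could produce these same images. I need an array with equally concentrated inactive mutant to see whether fading requires catalysis, and I'll examine any overlap, since trapped substrates may be real. I also need staining for leftover enzyme, and urea-stripped slides to see whether the signal comes back. Most of all, I want HPLC evidence that the soluble peptides become dephosphorylated. I'll send a candidate list now and choose mouse lines afterward.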